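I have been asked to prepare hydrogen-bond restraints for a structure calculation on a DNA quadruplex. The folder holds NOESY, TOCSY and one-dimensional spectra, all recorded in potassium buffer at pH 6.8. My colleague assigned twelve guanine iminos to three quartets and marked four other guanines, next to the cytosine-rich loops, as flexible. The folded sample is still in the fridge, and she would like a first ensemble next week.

My restraints will dictate the number of quartets, so I need to settle that first. Those four supposedly flexible guanines could be a whole layer. If loop cytosines pair on top of it, their protonation exchange could wipe out its iminos at pH 6.8, and I would calculate a frayed end that does not exist.

A colder spectrum would not settle this, because the loops may keep moving even below zero. I will take her existing tube through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C. I must not reanneal it, as that would reshuffle the conformers.

At the point with the most imino intensity, likely below 6, I will divide this conformer's Hoogsteen area by four times its average single-proton area. Each quartet then needs cyclic H1–H8 NOEs before I restrain it.

The effect is not known to be general, so three may stand. If a fourth appears while the other peaks and aromatic conformer ratios hold, I will include it. A whole new peak set would suggest refolding, which cannot justify restraints at 6.8.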